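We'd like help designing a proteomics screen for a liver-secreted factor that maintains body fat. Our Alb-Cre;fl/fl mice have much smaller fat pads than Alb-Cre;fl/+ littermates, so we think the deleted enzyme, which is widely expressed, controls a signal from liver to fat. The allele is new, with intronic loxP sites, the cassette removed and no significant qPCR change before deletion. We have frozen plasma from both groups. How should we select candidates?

Hold the screen until you have examined fl/fl mice lacking Cre. Even with your design and qPCR result, the insertions could nearly eliminate the enzyme everywhere, including fat. There might then be no liver signal to find. The risk is hard to quantify, so check directly.

1. Weigh fat pads from age-matched fl/+ and fl/fl mice, with and without Cre.
2. Stain serial liver and fat sections for RNA and enzyme before the fat wastes, using a paralog-specific antibody. RNA without enzyme in Cre-negative homozygotes indicates an impaired allele.
3. Inspect those mice for other known null traits. Confirm that Cre-free heterozygote crosses give about 25% homozygotes, and genotype embryos if they don't.

If enzyme and fat are normal without Cre, verify liver recombination with a reporter, then screen for secreted proteins that differ from both Cre;fl/+ and Cre-negative fl/fl controls. If fat is partly reduced, report that and pursue only Cre-dependent changes. If both homozygous groups are equally lean, you have a constitutive hypomorph, and liver-specific rescue or a sound allele must come before proteomics.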